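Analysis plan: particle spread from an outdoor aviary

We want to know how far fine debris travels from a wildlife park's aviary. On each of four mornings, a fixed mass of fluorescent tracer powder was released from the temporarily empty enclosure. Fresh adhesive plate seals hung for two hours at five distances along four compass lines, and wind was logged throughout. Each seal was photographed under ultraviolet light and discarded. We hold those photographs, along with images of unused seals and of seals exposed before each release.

The seals were read by camera, with no extraction or amplification. That detail settles their suitability. In airborne vertebrate DNA surveys, plate seals tend to produce persistent off-target PCR bands, and dry cotton gauze with DNeasy Blood & Tissue is the preferred starting combination. Here the adhesive only had to hold particles still for a photograph. We will therefore carry out a standard deposition analysis.

1. We will check every image for focus, scale and consistent exposure. Torn or fallen seals will be excluded before counting, with reasons recorded.
2. We will set brightness and size thresholds using the unused and pre-release seals, so that background glow and lint are rejected. These thresholds will then remain fixed.
3. We will count particles in the same central area of each image. Someone unaware of seal positions will count a random subset by hand to check the software. Images too crowded to resolve will be flagged as lower bounds.
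4. We will calculate deposition as the count divided by the area examined and the hours exposed, and report background values alongside it.
5. We will fit a negative binomial regression to the counts, with distance, alignment with the wind and release morning as predictors. The logarithm of area multiplied by time will be the offset.
6. We will inspect residuals for curvature and for similarity among seals on the same line. We will then refit without flagged images, and without each morning in turn, to see whether the conclusions hold.
7. We will plot deposition against distance with confidence intervals, and estimate where it falls to a tenth of its value at the nearest station. If that lies beyond the outermost seals, we will say so without extrapolating.

Conclusions will apply to the recorded winds and to debris that settles like the tracer. Larger or lighter feather fragments may travel differently.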